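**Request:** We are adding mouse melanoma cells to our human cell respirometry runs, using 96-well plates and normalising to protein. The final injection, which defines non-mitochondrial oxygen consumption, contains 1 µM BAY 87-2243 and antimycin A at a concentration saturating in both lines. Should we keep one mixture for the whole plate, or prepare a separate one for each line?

**Reply:** Carrying a concentration into a new system does invite trouble, because its effect depends on where it was calibrated. An oxidant dose that bacteria survive in broth can leave agar plates bare, probably because isolated cells cannot use it up. Similarly, 1 µM BAY 87-2243 can fully block human cells while mouse melanoma needs around 20 µM.

For that to distort your baseline, however, electrons passing through uninhibited complex I would have to continue down the chain to oxygen. Your saturating antimycin stops them at complex III in both lines. The reading therefore doesn't depend on how completely complex I is blocked.

Keep the single mixture. Inject it last, let the rate settle, and subtract each well's final rate from its earlier readings as usual.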